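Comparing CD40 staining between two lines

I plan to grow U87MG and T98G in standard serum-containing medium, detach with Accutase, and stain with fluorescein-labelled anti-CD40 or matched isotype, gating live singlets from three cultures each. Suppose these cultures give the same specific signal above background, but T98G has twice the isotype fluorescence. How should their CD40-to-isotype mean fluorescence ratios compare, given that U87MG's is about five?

I'll put some arbitrary units on this. If U87MG's isotype reads 100, its CD40 tube reads about 500, so the specific signal is 400. T98G has the same 400 on top of a background of 200, giving 600. That assumes background and specific fluorescence add, which is reasonable for linear-scale means collected at the same settings. Autofluorescence is substantial in the fluorescein channel, so a twofold background difference between two large glioma cell types doesn't surprise me.

Could the antibody run out, particularly if T98G's extra background comes from nonspecific binding? Roughly, half a microgram of IgG is two trillion molecules. Even a generous 100,000 binding sites on each of 200,000 cells comes to only twenty billion, leaving about a hundredfold excess. Nonspecific binding would have to be enormous to deplete that. In 100 microlitres, the antibody is around 30 nanomolar, which should give near-plateau staining within a typical half-hour incubation for an antibody of low-nanomolar affinity.

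I also wonder whether Accutase could trim CD40 during detachment. Exposure lasts perhaps five to ten minutes, while replacing surface protein generally takes hours, so any loss would persist through chilled staining. Unequal loss could matter if I wanted receptor numbers on undisturbed cells. Here, though, the equal specific signals are those measured after detachment, so any trimming is already included and can't change the ratios.

I therefore expect T98G's ratio to be about three, from 600 divided by 200, against five for U87MG. That is about 40% lower, entirely because of the higher background, and it doesn't indicate less CD40. I'd report the isotype-subtracted mean fluorescence alongside the ratios to show that specific staining is the same in both lines.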